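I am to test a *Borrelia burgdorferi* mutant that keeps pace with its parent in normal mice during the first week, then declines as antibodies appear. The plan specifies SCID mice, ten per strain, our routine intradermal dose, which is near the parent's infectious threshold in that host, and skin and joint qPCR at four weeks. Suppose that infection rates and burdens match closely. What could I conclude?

I would be reading equality from a single challenge in a lenient host. A test with plenty of slack lets weak performers finish level with strong ones. In SCID mice, a plentiful inoculum can hide a colonization defect, probably because both strains approach a maximum burden.

That requires organisms to spare, though, and our dose is already close to the least that infects these mice. A substantially poorer colonizer should show itself there. The timing in normal mice agrees, since the defect arrives with the adaptive response.

I will run the experiment as written. If the strains match, I will report credible evidence that the defect depends on adaptive immunity.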